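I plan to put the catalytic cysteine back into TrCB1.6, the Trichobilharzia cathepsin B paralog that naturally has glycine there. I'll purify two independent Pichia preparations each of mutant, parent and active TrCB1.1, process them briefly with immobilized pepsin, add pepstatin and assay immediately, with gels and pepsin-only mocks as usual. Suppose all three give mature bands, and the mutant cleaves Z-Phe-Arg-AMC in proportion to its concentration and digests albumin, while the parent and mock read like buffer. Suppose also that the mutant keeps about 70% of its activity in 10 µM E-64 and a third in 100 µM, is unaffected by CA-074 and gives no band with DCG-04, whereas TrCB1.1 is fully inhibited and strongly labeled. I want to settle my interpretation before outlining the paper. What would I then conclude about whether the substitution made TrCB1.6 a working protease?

The awkward result would be the inhibitor profile. An ordinary cathepsin B should be dead in 10 µM E-64, and full inhibition and labeling of TrCB1.1 would show that the reagents work. So either something else is cleaving the substrates, or the mutant has an unusual active site.

Pepsin carryover doesn't fit, since the enzyme is immobilized, pepstatin is present and the mock reads like buffer. A Pichia protease deserves more thought, because its activity would also scale with the amount of preparation added. But it should turn up in the parent too, which goes through the same host, purification and processing. It would have to appear in both independent mutant preparations and neither parent preparation, tracking a single residue. That seems very unlikely. Stray TrCB1.1 would have been abolished by E-64 and CA-074. Nor can I blame the parent's silence on failed processing, given its mature band, and albumin digestion rules out a mere quirk of the fluorogenic substrate.

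Do the three probes really amount to three objections? E-64, CA-074 and DCG-04 are all epoxysuccinyl compounds, and each must sit correctly in the cleft for the cysteine to attack it. CA-074 also depends on contacts with the occluding loop. A paralog freed from selection for catalysis could easily have accumulated changes that spoil this binding while still admitting peptides. One altered cleft could therefore explain all three results. The growing inhibition at 100 µM fits slow reaction with E-64, and a related probe reacting that slowly could well leave no visible band. I wouldn't know which residues were responsible, but the claim of activity doesn't depend on knowing.

On these results I would conclude, with good confidence, that restoring the cysteine made TrCB1.6 a working protease, able to cleave both a peptide and a protein after pepsin processing. I'll outline the paper on that basis, reporting weak sensitivity to epoxide inhibitors as a property of the restored enzyme and offering the altered cleft as its likely explanation.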